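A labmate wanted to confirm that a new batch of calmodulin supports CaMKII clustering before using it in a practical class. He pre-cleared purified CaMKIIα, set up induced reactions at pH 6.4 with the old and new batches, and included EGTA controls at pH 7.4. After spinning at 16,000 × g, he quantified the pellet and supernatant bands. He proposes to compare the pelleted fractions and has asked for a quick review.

His procedure is sound. A spin at this force becomes misleading when the kinase is the β isoform, whose clusters mostly stay in suspension, probably because they are smaller or less dense. His tubes contain only α, which forms clusters that pellet readily at 16,000 × g while free holoenzymes remain dissolved. There is no reason to repeat the reactions in an ultracentrifuge. He should divide pellet signal by total signal for each tube and accept the new calmodulin if it gives a rise over the controls comparable to the old batch.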